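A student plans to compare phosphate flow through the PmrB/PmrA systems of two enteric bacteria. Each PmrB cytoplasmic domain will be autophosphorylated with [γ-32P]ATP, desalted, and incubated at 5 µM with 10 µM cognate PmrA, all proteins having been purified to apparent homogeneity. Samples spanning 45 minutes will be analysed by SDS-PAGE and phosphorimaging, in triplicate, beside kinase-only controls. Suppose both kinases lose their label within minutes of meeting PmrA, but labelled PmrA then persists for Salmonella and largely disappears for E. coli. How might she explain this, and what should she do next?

Both kinases lose their label quickly when PmrA is added, so phosphotransfer works in both systems, provided the kinase-only controls stay labelled. The difference arises afterwards, in the lifetime of phosphorylated PmrA. Because free ATP has been removed, phosphate lost from PmrA cannot be replaced, and the fading band reports its removal.

Could a contaminating protease be destroying E. coli PmrA instead? It would have to digest most of a 10 µM folded protein within 45 minutes, in preparations that appear homogeneous. That is unlikely, and such a loss would be obvious on staining the gel. Dephosphorylation on this timescale, by contrast, is ordinary behaviour for a response regulator.

There are two natural routes for it. Many sensor kinases also act as phosphatases towards their partners, and PmrB remains in the mixture after transfer. The aspartyl phosphate also hydrolyses spontaneously, at a rate that varies between regulators.

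She should therefore propose that E. coli PmrA is dephosphorylated faster, most likely because its PmrB is the stronger phosphatase. To test this, she should prepare labelled PmrA from each species, free of kinase and ATP, and measure its half-life alone, with its own PmrB and with the other species' PmrB. Faster decay of E. coli PmrA alone would indicate intrinsic instability, while rapid loss that follows E. coli PmrB would identify its phosphatase activity as the cause.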